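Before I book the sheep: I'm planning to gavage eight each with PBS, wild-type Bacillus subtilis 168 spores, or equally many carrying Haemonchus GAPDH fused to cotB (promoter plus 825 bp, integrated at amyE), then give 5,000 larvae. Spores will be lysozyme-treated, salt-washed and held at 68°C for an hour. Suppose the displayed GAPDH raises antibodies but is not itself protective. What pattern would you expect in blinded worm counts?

The comparison depends on the two spore preparations being equivalent apart from GAPDH. CotB display was developed in laboratory Bacillus subtilis of this kind and relies on the fusion joining an otherwise normal coat. A foreign protein could disturb that coat, but the 825 bp fragment encodes the usual truncated anchor, and integration at amyE leaves native cotB intact. CotB is also an outer component on which overall coat assembly depends little. Lysozyme, salt washing and 68°C rely on ordinary spore resistance, which this strain should retain. To separate the worm counts, a defect would have to change spore survival or germination substantially, and the carrier itself would have to affect worms appreciably. That combination is unlikely with equal doses of purified spores.

Oral spore delivery was largely developed in animals with simple stomachs, whereas these spores must pass through a rumen, where exposed antigen could be degraded. That would matter if immunisation failed, but antibodies are stipulated here, and both spore groups make the same journey.

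The remaining issue is that spores are not necessarily inert. They can stimulate innate mucosal responses or alter the gut flora, which might reduce larval establishment. The size of that effect cannot be predicted from the design, but it should be shared by both spore groups, and the wild-type arm measures it.

The expected pattern is therefore similar worm burdens in the GAPDH-spore and wild-type-spore groups, despite the antibodies in the former. Both should be near PBS if the carrier does little, or below PBS by about the same amount if it gives nonspecific protection. The three arms are appropriate as planned. A reduction against PBS alone would not demonstrate protection by GAPDH, which requires a reduction against wild-type spores, and none is expected under this supposition.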